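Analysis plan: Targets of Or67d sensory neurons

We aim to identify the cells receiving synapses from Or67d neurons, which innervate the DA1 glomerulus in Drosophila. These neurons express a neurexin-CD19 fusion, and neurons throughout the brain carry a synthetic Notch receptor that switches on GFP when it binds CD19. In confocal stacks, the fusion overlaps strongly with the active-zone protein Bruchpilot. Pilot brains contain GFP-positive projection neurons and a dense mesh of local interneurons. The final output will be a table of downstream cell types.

Ligand selection will precede any partner list. Neurexin fusions can label projection neurons of unrelated glomeruli despite active-zone enrichment, probably through residual ligand at nonsynaptic contacts. Published experience is mixed, so we will measure this directly.

1. Alongside neurexin, we will test CD19's extracellular domain placed after the transmembrane segment of neuronal synaptobrevin, and at syndecan's amino terminus.
2. The receptor will carry neuroligin's intracellular domain and be restricted to projection neurons across many glomeruli. A membrane-bound reporter will reveal their dendrites.
3. The deciding measure will be the number of labeled uniglomerular neurons per lobe with dendrites outside DA1. Any ligand exceeding driverless controls will be rejected, however good its staining. Multiglomerular neurons will be scored separately.
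4. We will compare labeled DA1 neurons with their known number, staining for tagged receptor before interpreting a shortfall.
5. We will try one and two ligand copies, repeating the specificity count at each dose.

For each accepted ligand, we will report the fraction of hemispheres showing each partner. New partners will remain candidates pending electron microscopy or paired recordings.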